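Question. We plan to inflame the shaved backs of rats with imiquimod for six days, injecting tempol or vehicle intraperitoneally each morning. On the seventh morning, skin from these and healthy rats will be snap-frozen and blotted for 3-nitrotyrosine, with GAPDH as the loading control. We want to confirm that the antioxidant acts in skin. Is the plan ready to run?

Model answer. A brief intervention is being judged after a day without observation. When a treatment fades and the tissue goes on renewing itself, treated and control groups can converge before anyone measures them. After a local chemical lesion in a rat's orbitofrontal cortex, for example, serotonin can recover within about three months, probably through regrowth of fibres, so a late assay makes a successful lesion look failed.

Here tempol clears while inflammation continues, so the blot may wrongly suggest an inactive drug. In imiquimod-treated mice, skin 3-nitrotyrosine keeps no lasting record of protection: it falls within 30 minutes of a dose and regains diseased levels by 24 hours, even when pathology improves.

Rats may behave similarly, so run a pilot first. Collect skin 30 minutes after injection, at an intermediate time, and just before the next dose is due, with vehicle controls at each. Stagger injections to keep intervals equal, freeze immediately, and choose the main collection time from that pilot.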